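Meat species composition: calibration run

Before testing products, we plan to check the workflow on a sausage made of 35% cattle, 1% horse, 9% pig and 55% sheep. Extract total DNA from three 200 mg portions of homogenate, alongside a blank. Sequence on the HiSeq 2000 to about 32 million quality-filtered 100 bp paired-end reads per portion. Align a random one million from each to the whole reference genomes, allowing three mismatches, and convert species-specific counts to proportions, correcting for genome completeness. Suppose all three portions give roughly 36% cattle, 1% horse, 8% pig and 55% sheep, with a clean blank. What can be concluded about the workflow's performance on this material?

Starting at the sausage, the recipe is in meat mass, while extraction gives you DNA. Fatty or poorly lysed tissue contributes less DNA per gram, and a 200 mg portion could miss its share of a minor ingredient. Both could matter, but a large yield bias would have pulled the results away from the recipe, and poor mixing would have made the portions disagree, especially for horse. Neither appears here. Slightly lower DNA yield from pork could explain 8% instead of 9%, though these data don't identify the cause.

After sequencing, you leave about 31 million reads unused. Because the subset is random, that costs only precision. Horse at 1% should supply on the order of 10,000 reads, giving a counting error of roughly 0.01 percentage points, while the error for cattle and sheep is roughly 0.05 points. Even allowing for paired reads and discarded ambiguous matches, this is far too small to move a result by a point. Using all the reads would change essentially nothing.

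At alignment, reads can be lost to assembly gaps, dropped as shared, or assigned to a relative, most plausibly between cattle and sheep. Your completeness correction addresses the gaps, and the recovered proportions show that the net effect of the remaining losses is small. The clean blank also argues against appreciable contamination from reagents or handling.

You can conclude that the workflow performs well on this material. It identifies all four species, recovers their proportions to within about one percentage point, repeats across extractions and detects horse at 1%, with one million reads being ample. The largest relative deviation is pig, at roughly 11% low. That is a successful calibration and supports moving on to comparable products, although it doesn't establish a detection limit below 1% or the same accuracy in very different tissues or heavily processed foods.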